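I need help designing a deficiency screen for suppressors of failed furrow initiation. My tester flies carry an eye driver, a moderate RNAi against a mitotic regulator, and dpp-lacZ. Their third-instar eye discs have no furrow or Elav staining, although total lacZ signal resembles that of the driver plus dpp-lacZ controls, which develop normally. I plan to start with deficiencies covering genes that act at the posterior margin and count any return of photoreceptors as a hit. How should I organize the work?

Establish that the knockdown itself prevents initiation before ordering stocks. The dpp-lacZ chromosome can be harmless in controls yet turn a poorly advancing furrow into an absent one in weakened discs. Normal lacZ signal does not exclude this. You could end up screening the wrong developmental step and recovering suppressors of the reporter's contribution.

1. Raise driver-only, driver/reporter, driver/RNAi and driver/RNAi/reporter larvae at one temperature, as siblings where possible. Check whether the insertion disrupts a gene.
2. Using Elav and morphology, record the fraction of discs with a furrow, eye field area, and Elav-positive area divided by eye field area.
3. Compare each knockdown with its matching control. If the effect changes with dpp-lacZ, treat that chromosome as a modifier and rebuild the tester without it. This decision matters most. Interference from the extra dpp regulatory DNA is an untested explanation, and insertion or background effects are also possible.
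4. Diagnose the reporter-free discs. Posterior medial photoreceptors mean that initiation happened, while trailing edges suggest poor reinitiation along the lateral margins. Weakening the RNAi at 18°C may reveal this pattern.
5. Stain reporter-free discs for phospho-Mad. If it is unchanged, examine Wingless, which opposes Dpp. Put any Wingless reporter through the same comparison.
6. Ask whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 helps. Partial loss of a mitotic regulator may disturb patterning separately from growth, although stronger depletion can shrink the eye.
7. Verify the reporter-free phenotype with another RNAi and a rescue transgene.
8. Choose deficiencies and define hits around the verified defect. If the furrow starts but stalls, score increases in the Elav-positive fraction, since the mere presence of photoreceptors would no longer identify a suppressor.

Keep your present tester only if severity matches with and without dpp-lacZ under screening conditions where the defect could still worsen. Two furrowless genotypes cannot establish that.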